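Anyone doing expansion microscopy would assume that a brain section digested overnight with protease has nothing left to stain. Yet another round of antibodies can brighten it substantially, possibly because surviving targets become accessible or fragments of the first antibody remain.

Cell biologists meet a less welcome surprise when they treat vesicles with detergent to make a blank. The material can still give cells nearly undiminished fluorescent spots, for unknown reasons. Both groups overestimate how thoroughly a treatment removes what they detect.

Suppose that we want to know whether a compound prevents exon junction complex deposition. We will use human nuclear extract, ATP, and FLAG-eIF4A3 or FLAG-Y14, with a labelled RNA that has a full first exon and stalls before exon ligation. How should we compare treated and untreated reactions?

We must separate firm attachment from loose association, and something may again survive more than we expect. Unlike the vesicle worker, we want that survivor. Avoiding detergent for its sake would retain eIF4A3 that is merely attached to spliceosomes, making an effective compound look inactive.

Once MAGOH–Y14 locks eIF4A3 around RNA, the complex withstands 1% Empigen BB without crosslinking, so even indirectly bound Y14 recovers RNA. Loose eIF4A3 is stripped away. Split each reaction, adding Empigen to one half for binding and all washes. If the compound blocks deposition alone, eIF4A3 should still recover RNA in mild buffer, while both baits lose signal in Empigen relative to untreated reactions.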